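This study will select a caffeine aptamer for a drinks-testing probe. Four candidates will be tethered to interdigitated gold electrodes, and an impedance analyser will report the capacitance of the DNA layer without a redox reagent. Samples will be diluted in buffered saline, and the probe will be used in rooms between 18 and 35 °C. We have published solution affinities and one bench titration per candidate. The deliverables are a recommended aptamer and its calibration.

Selection will rest on the signed response across the working temperature range. Capacitance follows C ≈ εA/t, for permittivity ε, area A and thickness t, so neutral caffeine can register by changing the layer's shape. Temperature may shift the unbound conformations until binding compacts the layer, extends it or barely changes it. A single bench ranking could therefore discard a good binder or deliver a backwards calibration.

1. We will prepare at least three chips per candidate, plus nonspecific DNA chips, matching loading and buffer.
2. We will control the chip temperature at 18, 21, 25, 30 and 35 °C.
3. At each setting, we will repeat caffeine-free readings until they stabilize, defining C₀ for that chip and temperature. Ascending concentrations will follow, each incubated for 15 minutes.
4. We will compute R = C − C₀. We will neither take absolute values nor pool temperatures, since the first hides a reversal and the second can cancel real responses.
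5. Where R clearly exceeds the controls, we will fit R = Rmax·c/(KD + c), with c the free caffeine concentration. KD will be reported as apparent, because tethering may weaken candidates unequally.
6. We will tabulate polarity by candidate and temperature, adding intermediate settings around every null or sign change.
7. At a null, calorimetry will distinguish silent binding from lost binding. Enthalpies at neighbouring temperatures will give ΔCp = dΔH/dT, and a value near zero will suggest little refolding. Circular dichroism with and without caffeine will provide a second check.
8. We will recommend a candidate whose response remains strong and of one sign from 18 to 35 °C, with a curve for each temperature. If none qualifies, we will specify a thermostatted probe operating away from the null.

The supporting evidence is confined to two cortisol aptamers on a transistor platform, with thickness changes inferred. We will therefore assume no particular sign or crossover temperature, and we may find no reversal at all.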